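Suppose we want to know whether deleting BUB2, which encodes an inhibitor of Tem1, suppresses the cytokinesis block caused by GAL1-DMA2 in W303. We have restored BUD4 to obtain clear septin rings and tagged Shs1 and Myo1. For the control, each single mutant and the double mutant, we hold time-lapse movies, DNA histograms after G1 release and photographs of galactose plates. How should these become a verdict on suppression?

Start from what produces each signal. Septin fluorescence reports collar removal, and myosin reports constriction. A 1C peak returns only after daughters separate. Colonies require only that cells multiply over days. Success in one readout therefore cannot guarantee the others, and all four need separate scores.

Each signal also depends on genotype. Bud4 stabilizes split septin rings, so restoring it alters the structure under study. With excess Dma2, hyperactive Tem1 permits clearance and growth under either allele, but division by cytometry only under W303's native truncation. Restored strains alone can thus understate suppression, while mixing backgrounds can exaggerate it.

It follows that we need all four genotypes with both alleles. A BUD4 deletion cannot substitute, because it permits clearance by itself.

Spot all eight strains and follow their DNA into the second cycle, inducing 30 minutes before G1 release. Film both backgrounds every two minutes, scoring split, cleared or persistent collars, constriction and rebudding. Confirm the defect and assess rescue within each background before comparing them. The mechanism is unknown, so only this comparison settles whether BUB2 deletion shares the dependence.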